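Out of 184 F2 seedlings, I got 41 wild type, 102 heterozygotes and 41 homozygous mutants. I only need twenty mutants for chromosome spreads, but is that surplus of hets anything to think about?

No, that is a good fit to 1:2:1. You would expect 46 wild types, 92 heterozygotes and 46 mutants, and your counts give a chi-squared of 2.17 with two degrees of freedom (p about 0.34). Chance alone gives a deviation at least that large about one time in three.

With 41 mutants you have twice what you need, so I'd go ahead:

1. Grow on about 25 to 30 mutants, to allow for losses and buds at the wrong stage.
2. Keep five to ten wild-type siblings alongside them as controls, and fix their buds on the same days.
3. Save seed from several heterozygotes, since they will maintain the line if the mutants have poor fertility.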